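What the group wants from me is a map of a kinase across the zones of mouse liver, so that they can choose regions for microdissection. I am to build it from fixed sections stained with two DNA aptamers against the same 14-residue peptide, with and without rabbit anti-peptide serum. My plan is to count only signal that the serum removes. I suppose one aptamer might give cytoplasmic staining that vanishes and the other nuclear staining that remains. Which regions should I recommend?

Before deleting any signal from the map, I must test whether the unblocked aptamer binds peptide that the antibodies are holding. Antiserum can leave an aptamer's site uncovered even on a peptide about this long, so my filter might erase real kinase and send the group to the wrong zones. True binders can escape blocking with a PTEN peptide and rabbit antiserum in fixed mouse cerebellum. I need to check before carrying that over to liver.

I will coat protein A beads with immune or pre-immune antibodies and wash them. Each lot is divided for an hour's incubation with or without 3 µM peptide, then washed three times. Next comes an hour with 1 µM aptamer, with the blocked one run separately as my negative control. After another three washes, I elute in 0.15 M NaOH, add equimolar HCl, and quantify replicates against a real-time PCR standard curve.

If the ratio of copies with peptide to copies without rises only on immune beads, the failed block gives me no reason to exclude the aptamer. If it stays flat, I confirm that peptide was captured and mark the signal unresolved.

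Even good enrichment will not tell me what is stained in nuclei. The two compartments are not a matched comparison, since antibodies might reach or saturate the nuclear target poorly, or the aptamer might recognise something else there.

I will therefore premix 250 nM aptamer with a 50-fold molar excess of recombinant kinase and keep it present while staining. The signal should drop while an unrelated aptamer's stays put. An antibody blot of pull-downs from liver homogenate should show kinase with my aptamer and not with the unrelated one. A cross-reactive aptamer could pass both tests, so knockout liver is the better evidence if we can get it.

I will keep the nuclear signal as a provisional layer, and recommend no region that depends on it until these checks are done.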